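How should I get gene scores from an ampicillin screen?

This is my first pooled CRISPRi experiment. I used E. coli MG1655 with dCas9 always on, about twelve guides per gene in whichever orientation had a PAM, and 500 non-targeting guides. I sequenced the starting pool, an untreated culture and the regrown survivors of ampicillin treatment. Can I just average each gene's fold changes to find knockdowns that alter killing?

Split the guides by strand first, because you have two different strengths of knockdown. Those that pair with the coding strand repress hard. Those that pair with the template strand barely affect most genes, but ribosomal genes are sensitive enough to dosage that even this small reduction matters. Their strong guides were probably lost before you added ampicillin, leaving the weak ones as your only usable alleles.

Compute log2(treated frequency/untreated frequency) per guide. If a gene retains two or more well-counted coding-strand guides in the untreated sample, average those. If an essential gene has lost them, average its template-strand guides and mark the result as a partial knockdown. Test against your non-targeting set with Mann-Whitney and correct for multiple testing. Don't add template-strand guides to that set, as the active ones would bias it.

Then plot the weak guides by gene function. I would expect the ribosomal group to move upward, reflecting protection from slower translation, while most others stay put. An unmoved gene may simply be insufficiently repressed. Plate for absolute survival too, since slow growth can inflate these ratios.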